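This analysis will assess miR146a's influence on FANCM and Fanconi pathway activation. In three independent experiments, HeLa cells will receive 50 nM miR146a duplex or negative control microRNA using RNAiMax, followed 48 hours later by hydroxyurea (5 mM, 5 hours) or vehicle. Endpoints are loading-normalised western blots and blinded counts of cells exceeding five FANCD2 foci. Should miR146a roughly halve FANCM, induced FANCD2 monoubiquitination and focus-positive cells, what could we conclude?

Let's follow the duplex first. It enters with the lipid, some stays in endosomes, and some loads into Argonaute. At 50 nM, could stress or competition with endogenous microRNAs blunt FANCD2 activation? Our control carries the same lipid and RNA load, so those effects should largely cancel and are unlikely to create a twofold difference. The loaded guide will also reach other transcripts, which the control cannot match. But for those to explain everything, halving FANCM would have to do almost nothing, although FANCM helps recruit the core complex that ubiquitinates FANCD2. Other targets may contribute, but FANCM is the simplest explanation.

Next we follow the proteins. Forty-eight hours gives existing FANCM reasonable time to turn over, and hydroxyurea then stalls forks in replicating cells. Could we simply have fewer cells in S phase? That fraction would need to fall by roughly half, a substantial arrest for HeLa cells with their weakened G1 control. That is unlikely, and a DNA content profile would reveal it.

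Finally, FANCD2 gains ubiquitin and collects on chromatin, where much FANCM also sits. Mild lysis could leave some of both in the pellet, so we use denaturing whole-cell lysates and compare the upper FANCD2 band with the lower. The foci are counted in fixed cells and never pass through lysis, so extraction losses could not explain a matching fall in both readouts.

We could conclude that raising miR146a lowers FANCM and impairs hydroxyurea-induced Fanconi pathway activation in HeLa cells, most likely at least partly through that loss of FANCM. Establishing that link would take rescue with FANCM lacking its 3′ UTR, while claims of direct targeting or an endogenous role would need a seed-site mutant reporter or a miR146a inhibitor, respectively.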